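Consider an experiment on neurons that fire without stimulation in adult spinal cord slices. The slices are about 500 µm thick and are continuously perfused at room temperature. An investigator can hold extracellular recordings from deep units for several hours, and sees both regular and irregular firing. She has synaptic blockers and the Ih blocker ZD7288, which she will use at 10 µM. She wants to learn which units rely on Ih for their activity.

Apply ZD7288 for 90 minutes and measure firing in the last five, adjusting that duration if direct measurements of Ih call for it.

Question 1: Why would a 20-minute application fall short?

Answer: The chamber fills quickly, but block deep in a cool slice can take 70–90 minutes to approach completion. Slow penetration is probably part of the reason. A neuron that needs Ih may go on firing with what remains, and so be wrongly scored as resistant. Even an hour may be too short, and an unchanging spike rate does not show that the current is gone.

Question 2: How can she establish the right duration?

Answer: She should follow the current in a few voltage-clamped neurons, matching the depth, temperature and flow of her unit recordings. Repeated 1.5-second steps from about −60 to −130 mV give Ih as the difference between steady-state and instantaneous current. She then graphs 1 − I(t)/I(baseline) and picks a time when the curve has leveled off near full block. This is worthwhile because 90 minutes is only a lightly tested starting point. Another drug, concentration or slice thickness needs its own calibration.

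Question 3: How should she run and interpret the recordings?

Answer: She records ten minutes of baseline, then adds 5 µM NBQX and 20 µM picrotoxin to remove fast synaptic drive, taking minutes 35–40 as control. ZD7288 joins these blockers from minute 40 to minute 130. A unit is inhibited if its rate in minutes 125–130 is at most 20% of control. She treats regular units separately, identifying them by an interval standard deviation below half the mean interval, and using burst onsets for bursting cells. Vehicle runs of equal length reveal rundown, while waveform tracking reveals lost units. Silencing then favors Ih dependence, although effects on other channels or transmitter release remain possible.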